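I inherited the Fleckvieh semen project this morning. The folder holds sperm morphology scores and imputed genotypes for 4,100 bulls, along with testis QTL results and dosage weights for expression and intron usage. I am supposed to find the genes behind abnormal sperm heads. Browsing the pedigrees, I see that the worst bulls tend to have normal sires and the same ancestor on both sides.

Ordinarily I would send additive statistics to S-PrediXcan and coloc, but that weakens the recessive signals these pedigrees suggest. Dosage weights needn't stop me, since splicing can change additively while sperm suffer only in homozygotes. I'll add mixed-model scans coded 1/0/0 and 0/0/1, pick the lower P value per variant, and negate 1/0/0 effects so that everything refers to the alternate allele. Where those peaks outdo the additive ones, both tools get the unthresholded recessive statistics. Calibration is unproven, so I'll look for off-peak inflation and insist on colocalization.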